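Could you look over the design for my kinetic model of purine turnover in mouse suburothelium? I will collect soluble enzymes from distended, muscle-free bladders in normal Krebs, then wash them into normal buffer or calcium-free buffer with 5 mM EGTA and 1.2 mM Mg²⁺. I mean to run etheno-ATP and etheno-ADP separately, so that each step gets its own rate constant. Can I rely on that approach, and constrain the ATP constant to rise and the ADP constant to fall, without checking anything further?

Yes, separate reactions are the right way to obtain each step's response. They expose ADP inhibition that you can miss when starting from ATP, which goes on yielding about the usual AMP. And yes, in this preparation your calcium-free buffer speeds ATP loss and slows ADP loss. That outcome is not uniform across laboratories, however, so confirm it before making it a constraint.

Your first fitting data can provide the confirmation. Make three enzyme pools, and divide each among both substrates and both buffers, with identical washes and the pH matched at 7.4. Use 2 µM substrate at 37°C, and quantify every peak at 0, 10 and 60 minutes. Should control ADP barely decline, use a stronger concentrate before estimating its constant.

Compare the fitted model with the AMP curves from both substrates, since a simple chain may not reproduce both. If the constants shift in the expected directions, model ADP accumulation in the calcium-free condition. If they do not, keep your measured values. For the first fit, leave both constants free.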